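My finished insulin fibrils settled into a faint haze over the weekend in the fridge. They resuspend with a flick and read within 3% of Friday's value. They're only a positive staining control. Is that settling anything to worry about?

No, that's normal. Insulin fibrils clump and settle on standing, and a reading within 3% is ordinary pipetting and instrument variation, so they're fine as a positive staining control. Keep them capped in the fridge, avoid freezing, and flick or gently pipette just before taking each aliquot so you get a consistent amount.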